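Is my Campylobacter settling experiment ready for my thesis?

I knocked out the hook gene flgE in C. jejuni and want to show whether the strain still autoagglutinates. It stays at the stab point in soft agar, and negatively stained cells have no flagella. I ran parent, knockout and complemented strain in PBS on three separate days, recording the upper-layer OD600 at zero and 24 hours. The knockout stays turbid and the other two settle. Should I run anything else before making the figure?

Go ahead and make the figure from your PBS data. For each tube, subtract the 24-hour OD from the starting OD, divide by the starting OD, and multiply by 100. Average any replicate tubes within a day, then plot the three daily values for each strain. Give the buffer, temperature and reading time in the legend.

There is a circumstance in which I would ask for more. A mutant that keeps some of its flagella, as certain metabolic mutants do, can look just like its parent in PBS or plain Mueller-Hinton broth. For that kind of strain, it is worth trying Mueller-Hinton broth with 0.002% Tween-20 and reading at 24 hours, since a modest defect may only show there.

Your staining shows that the knockout has no flagella, however, so there is no partial defect for the buffer to conceal. PBS generally detects complete loss, and it has done so here. Restored settling in the complemented strain ties the effect to your deletion. You can conclude that flgE is needed for autoagglutination under your conditions.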